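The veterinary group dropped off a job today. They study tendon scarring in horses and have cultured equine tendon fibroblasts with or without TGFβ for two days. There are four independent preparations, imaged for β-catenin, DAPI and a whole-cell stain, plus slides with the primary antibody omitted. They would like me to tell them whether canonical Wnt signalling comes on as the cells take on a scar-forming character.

What else could make these nuclei brighter? Simply having more β-catenin in the cell would do it. In human fibroblasts, TGFβ can expand the nuclear, cytoplasmic and "active" dephosphorylated pools without starting Wnt transcription. That evidence is narrow and other labs' findings vary, so I must test it in horse cells.

Dividing by cytoplasm will cancel an even increase. My masks will be the DAPI nucleus and the rest of the stained cell, with backgrounds from the no-primary slides. Each cell gets one value: (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). I'll take medians by preparation, pair treated with untreated, and tabulate the two intensities as well.

They are missing a positive control. Real activation also stabilises cytoplasmic protein, so I need to see how far the ratio can move. I'll request equine APC siRNA with a non-targeting partner, along with AXIN2 qPCR to check my verdict.

Brighter nuclei with a higher ratio would favour activation. Brighter cells with an unchanged or reduced ratio would show only accumulation.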